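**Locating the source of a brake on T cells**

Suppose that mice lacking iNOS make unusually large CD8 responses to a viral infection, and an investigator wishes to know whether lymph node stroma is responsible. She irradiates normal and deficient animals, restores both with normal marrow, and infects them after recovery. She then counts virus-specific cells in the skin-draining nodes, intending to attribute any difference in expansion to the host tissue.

This comparison assumes that both hosts gather precursors equally well. Irradiated iNOS-deficient hosts, however, may lose the lymphocyte trapping that enlarges inflamed nodes, although intact knockouts retain it. Removing a brake can then yield fewer specific cells.

The design therefore needs infected and uninfected animals of each chimera type and of both unirradiated genotypes. Harvest a fixed set of nodes before effectors leave, and calculate for each group:

*Swelling ratio = geometric mean cells in infected mice ÷ geometric mean cells in uninfected mice*

Repeat for bystander lymphocytes, and estimate the group-by-infection interaction on log counts with confidence intervals. A ratio close to one where controls enlarge signals failed trapping. The stromal contribution is then unresolved, whether numbers or frequencies are plotted, and conditional deletion without irradiation is worth considering.

Where trapping is comparable, an increase resembling that in intact knockouts supports suppression by radioresistant cells, a category that includes some leukocytes. The defect rests on sparse evidence, so it should be checked in each system, particularly for other genes.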